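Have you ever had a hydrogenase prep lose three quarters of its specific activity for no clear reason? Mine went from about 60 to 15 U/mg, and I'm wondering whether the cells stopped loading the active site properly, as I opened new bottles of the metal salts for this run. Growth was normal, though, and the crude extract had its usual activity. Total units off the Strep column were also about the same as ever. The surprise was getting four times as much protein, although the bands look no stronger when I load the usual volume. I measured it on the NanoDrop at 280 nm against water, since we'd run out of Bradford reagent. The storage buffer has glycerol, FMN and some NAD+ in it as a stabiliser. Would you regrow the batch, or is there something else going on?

I wouldn't regrow it, because your enzyme is very probably fine and the protein reading is inflated. NAD+ and FMN both absorb at 280 nm, and a water blank counts them as protein. Just 1 mM NAD+ contributes roughly 3 absorbance units at a 1 cm path. The same total units divided by four times the apparent protein gives exactly your drop from 60 to 15 U/mg, and the normal crude activity and unchanged bands argue against the new metal salts.

To confirm it, read the storage buffer alone against water. It should account for about three quarters of your sample's A280, and you should see a strong peak near 260 nm. Blanking against that same buffer will give a rough corrected concentration, although subtracting such a large background is imprecise.

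For the number you report, borrow some Bradford reagent and use your usual standard with matching buffer, so that it is comparable with earlier preps. Failing that, run a gel beside a previous prep or a BSA series, or desalt a small aliquot into buffer without cofactors and reread it. I'd expect you to land back near 60 U/mg.

If you have already diluted anything or labelled aliquots using the NanoDrop figure, correct those too, as they hold about a quarter of the protein you intended.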